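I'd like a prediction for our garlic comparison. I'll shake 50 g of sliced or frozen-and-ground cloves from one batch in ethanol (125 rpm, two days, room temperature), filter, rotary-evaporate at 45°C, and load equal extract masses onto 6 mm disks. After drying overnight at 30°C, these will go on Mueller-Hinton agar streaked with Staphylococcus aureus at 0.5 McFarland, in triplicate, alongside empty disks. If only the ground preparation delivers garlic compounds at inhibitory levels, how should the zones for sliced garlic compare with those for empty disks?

Let's work out what a sliced-garlic disk carries that an empty disk doesn't. We are assuming its garlic compounds are below inhibitory levels, so a zone would need something else to cause it.

The obvious candidate is ethanol, since the empty disks never meet the solvent. How much would we need? Holding back S. aureus takes several percent ethanol, sustained in the agar while the lawn grows. We first remove the bulk at 45°C under vacuum, then leave a small amount of extract on thin paper overnight at 30°C. A disk loses most of its free ethanol within minutes to an hour. A syrupy extract could retain a little, so let's generously allow roughly 0.1 mg. Once that spreads into the roughly 100 μL of agar directly beneath the disk, we have about 0.1%, and it keeps diffusing and evaporating. That is far too little to clear a ring.

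We might also wonder about the sugars and salts in the extract acting osmotically. A few milligrams would dilute quickly into the agar, though, and S. aureus tolerates high osmolarity particularly well, so we wouldn't expect a zone from those either.

If only the ground preparation delivers inhibitory levels, then, we should see the sliced-garlic disks match the empty ones, with growth right up to the edge. We would record both as 6 mm if we include the disk diameter, or as zero clearance, and only the ground-garlic disks would show a zone beyond that.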